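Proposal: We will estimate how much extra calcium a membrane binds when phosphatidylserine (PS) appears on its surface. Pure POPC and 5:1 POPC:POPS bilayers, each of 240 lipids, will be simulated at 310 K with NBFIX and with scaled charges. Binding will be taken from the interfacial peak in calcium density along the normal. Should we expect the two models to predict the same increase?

Review: This design treats arrival at a structure as membership of it. Where a readout can't tell those apart, whatever is waiting outside gets added to the total. Assays of bacteriophage entry into mammalian cells suffer in this way, since particles left on the cell surface are scored as having gone in.

Your equivalent is calcium that reaches the headgroups but keeps its water shell. On pure POPC, NBFIX discourages direct contact while allowing ions to stay at that depth, so its profile can resemble the charge-scaled one despite much weaker binding. Your baseline would be inflated unequally, and agreement about the increase could be spurious.

Please make direct contacts the primary measure. Count each ion once when it is within 0.325 nm of any phosphate, ester carbonyl or PS carboxylate oxygen. The carboxylates matter because calcium can prefer them under NBFIX. Plot ions per lipid against measured bulk concentration. Expect NBFIX to bind less on POPC, but don't extend that prediction to PS: affinities can be similar at 5:1, and NBFIX can bind more on curved pure PS. Calculate each model's increase from its own counts at matching bulk concentration.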